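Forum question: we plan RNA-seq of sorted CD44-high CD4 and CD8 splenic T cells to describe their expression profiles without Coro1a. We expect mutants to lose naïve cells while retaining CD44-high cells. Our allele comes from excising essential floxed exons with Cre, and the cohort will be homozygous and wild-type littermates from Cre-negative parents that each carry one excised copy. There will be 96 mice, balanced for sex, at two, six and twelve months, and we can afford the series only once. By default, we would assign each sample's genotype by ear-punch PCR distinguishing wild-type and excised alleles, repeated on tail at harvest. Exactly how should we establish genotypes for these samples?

What we need to know is whether ear and tail DNA can stand in for the DNA of the sorted T cells. The reason to hesitate is selection. If losing Coro1a removes naïve cells while CD44-high cells persist, the survivors might be cells that kept a functional copy. In a conditional knockout that would be a serious concern, because rare cells that escape Cre can expand in a lymphopenic animal and dominate the very gate we are sorting.

So let's trace the allele. Excision happened in an earlier generation, and the parents are Cre-negative and transmit an already excised copy through the germline. A homozygous pup therefore lacks those essential exons in every cell from the zygote onward. There is no recombination step left to escape and no intact copy for selection to favour. Any mosaicism in the original Cre-bearing animal ended when the allele passed through a single gamete. Maternal cells can cross into offspring, but they are ordinarily far too rare to shape a bulk profile, and we have no need to invoke them when the mutants' own CD44-high cells are expected to persist.

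We are left with ordinary genotyping and handling errors. Our PCR detects both wild-type and excised alleles, so it separates the three possible genotypes, and a failed reaction cannot pass as a mutant. A miscalled punch or an animal confused during twelve months of housing should show up as a disagreement with the independent tail sample at harvest. A tube swapped after sorting would escape both PCRs, but the RNA-seq will itself contain that information, since Coro1a is abundantly expressed in T cells and true mutants will lack the deleted exons. Having only one chance at 96 mice raises the cost of an error without creating a new route to one.

We see no appreciable risk that the sorted cells differ in genotype from the mouse. We should go ahead with ear-punch PCR for both alleles, repeated on tail at harvest, as planned.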